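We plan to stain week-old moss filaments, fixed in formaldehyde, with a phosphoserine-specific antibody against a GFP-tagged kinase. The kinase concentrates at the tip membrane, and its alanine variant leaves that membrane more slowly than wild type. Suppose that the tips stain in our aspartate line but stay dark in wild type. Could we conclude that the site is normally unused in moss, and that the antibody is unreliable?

Best answer: You would be judging a subpopulation by looking where the whole population gathers. When a modification accompanies departure, the molecules left behind can be plentiful and almost all unmodified, while the marked ones disperse and lose their mark.

Your slow alanine variant hints that phosphorylation goes with leaving the tip. Dark tips could therefore lead you to dismiss both a working site and a working antibody.

A phosphosite antibody can miss wild type where it is most abundant, probably because the phosphorylated form exists briefly elsewhere. Some also bind aspartate, which no phosphatase can erase, so the mimic stains where wild type doesn't. The evidence is thin, and in moss this is only a suspicion.

Blot wild-type, phosphatase-treated, alanine and aspartate proteins together. If wild type and mimic are recognised and the others are weak or blank, stained mimic tips argue that the antibody gets in. Next, try brefeldin A, starting at 10 µM for 30 minutes, and confirm that it traps GFP internally. Score tip and interior separately. A hidden pool should appear as staining on the trapped GFP, absent from an equally treated knockout lacking any relatives that share the epitope.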